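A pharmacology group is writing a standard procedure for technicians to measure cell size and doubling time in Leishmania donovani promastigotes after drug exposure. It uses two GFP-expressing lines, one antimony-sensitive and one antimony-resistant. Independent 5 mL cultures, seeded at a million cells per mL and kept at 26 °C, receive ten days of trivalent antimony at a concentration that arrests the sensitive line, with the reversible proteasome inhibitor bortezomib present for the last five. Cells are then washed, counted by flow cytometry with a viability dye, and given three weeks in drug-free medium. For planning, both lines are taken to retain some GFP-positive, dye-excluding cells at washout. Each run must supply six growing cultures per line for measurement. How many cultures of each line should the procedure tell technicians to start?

Six per line is enough only if every culture regrows, so I need to know whether anything here promises that. Bortezomib is reversible, and washing should release the proteasome. But that describes the binding, and it doesn't tell me that a cell can recover from five days of inhibition on top of antimony.

Could three weeks be too short? Assuming a typical doubling time of twelve hours, even one healthy survivor would restore the starting five million cells in about eleven days. That leaves room for a substantial lag, so time isn't my main concern. Could the resistant line safely get fewer cultures? Its resistance is to antimony, and it may meet bortezomib either dividing or crowded in spent medium, while arrest could partly protect the sensitive line. I can't rank their recovery.

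That leaves the GFP-positive, dye-excluding cells. They have intact membranes and retain a stable protein, whose clearance may be slowed further by proteasome inhibition. Neither property shows that they can divide. If each flask holds many cells capable of dividing, nearly all flasks will recover. If it holds only one or so on average, identical flasks will succeed or fail by chance. The washout counts can't distinguish these cases, and pooling or splitting the successful flasks would not give me six independent cultures.

So the number depends on the fraction of cultures that regrow, which hasn't been measured. I'm confident that six can't yet be justified, though I can't say that failures will occur. Spare 5 mL cultures cost little compared with repeating a month's run, and doubling the number allows half to fail.

I would write twelve cultures per line, marked as provisional, and use the first run to record how many of each line show sustained growth by day 21. That result should set the final number before the procedure is issued for routine use.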